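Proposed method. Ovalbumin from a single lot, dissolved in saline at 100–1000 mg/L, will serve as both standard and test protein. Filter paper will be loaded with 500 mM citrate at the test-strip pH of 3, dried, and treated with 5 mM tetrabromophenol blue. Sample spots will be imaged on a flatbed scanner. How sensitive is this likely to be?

Comments. Proteins differ in dye binding, but using the same one throughout removes any mismatch with the standard.

Less secure is the adoption of another device's buffer. Dried indicator systems don't reliably follow their nominal pH, and heavy, acidic buffering can mute the signal. With bovine albumin on backlit paper, moving this dye from pH 3 to pH 4 steepens the calibration two- to threefold, for no settled reason. Your protein and optics differ, so I only suspect that you'll get less sensitivity than you could, and then attribute it to weak ovalbumin binding. Please check as follows.

1. Reduce citrate to 100 mM, and prepare papers at pH 3, 4 and 5, with pH 4 as the provisional choice.
2. Scan triplicate calibrations in one run, 15 minutes after spotting.
3. Select by red-channel slope, linearity and detection limit, even if the blank loses its yellow.
4. Compare 10, 100 and 500 mM citrate at that pH, and revisit pH after any large change.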